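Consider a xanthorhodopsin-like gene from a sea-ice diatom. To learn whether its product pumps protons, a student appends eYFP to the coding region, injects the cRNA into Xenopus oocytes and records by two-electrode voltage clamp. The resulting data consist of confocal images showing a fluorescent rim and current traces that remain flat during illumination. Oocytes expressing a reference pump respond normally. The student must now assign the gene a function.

A photocurrent arises only when enough molecules reach the plasma membrane and those molecules work. A direct C-terminal tag, even a short epitope, can silence a pump, so a fluorescent rim does not demonstrate activity. Untagged protein can also appear silent if it is delivered poorly.

Two further constructs are therefore required before a negative is scored. One is untagged and retains its native C terminus. The other joins, in order, rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten residues of Coccomyxa rhodopsin, the candidate minus any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal.

Compare these with the original fusion and reference pump in the same oocyte batches. Inject about 30 ng of cRNA, incubate for two to three days at 16°C with 1 µM all-trans-retinal, and record from −120 to +30 mV. Recovery upon tag removal alone implicates the tag. Continued silence calls for an independent assay of untagged protein. Because support comes from essentially one rhodopsin, this layout is only a starting point.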